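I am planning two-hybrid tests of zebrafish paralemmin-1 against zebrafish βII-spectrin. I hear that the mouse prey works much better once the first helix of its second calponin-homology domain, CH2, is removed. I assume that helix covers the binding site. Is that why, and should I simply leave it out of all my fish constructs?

With the mouse pair in a LexA system, spectrin lacking CH1 gives a weak signal, and removing that helix too makes it strong. Masking is only one possibility. Helix-bearing fusions could be scarce or badly oriented, or the cut could expose an unnatural surface.

The benefit is not established in fish, so build two matched preys, one keeping CH2 whole and one starting just after the helix. Test both against bait and empty vector, and blot them. Map with the cut prey if it alone is strong and specific at similar protein levels. If they behave alike, keep CH2 whole.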